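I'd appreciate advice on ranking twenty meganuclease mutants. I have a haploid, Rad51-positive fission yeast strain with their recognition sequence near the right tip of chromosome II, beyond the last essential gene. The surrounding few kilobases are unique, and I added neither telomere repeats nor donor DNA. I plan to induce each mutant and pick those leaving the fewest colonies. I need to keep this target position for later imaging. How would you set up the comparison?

Put a marker distal to your target and rank mutants by its loss. Colony numbers may barely change there, because cut cells can discard the tip, degrade well past your unique kilobases, and gain a new end by recombination at a repeat.

Induce without marker selection, recover colonies on noninducing medium, and replica-plate. Score the fraction losing the marker minus uninduced background, confirming by PCR to exclude silencing. Shorten induction if scores saturate. This ranking still needs validation, so compare several mutants by early quantitative PCR across the site, normalized to an uncut locus.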